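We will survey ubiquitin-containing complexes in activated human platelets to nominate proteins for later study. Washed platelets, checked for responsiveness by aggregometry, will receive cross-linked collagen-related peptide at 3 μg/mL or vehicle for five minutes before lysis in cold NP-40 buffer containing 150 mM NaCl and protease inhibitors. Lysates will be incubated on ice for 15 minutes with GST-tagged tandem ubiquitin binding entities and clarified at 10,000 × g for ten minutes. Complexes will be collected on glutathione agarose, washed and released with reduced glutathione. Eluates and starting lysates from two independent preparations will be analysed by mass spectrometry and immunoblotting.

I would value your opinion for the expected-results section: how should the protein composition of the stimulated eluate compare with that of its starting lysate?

If this survey nominated the wrong proteins despite good aggregometry and agreement between preparations, the likeliest unseen step would be capture. Proteins that bind GST or agarose would recur in both stimulated and vehicle eluates. To overturn the expected enrichment, however, that background would have to swamp specific binding. This is unlikely because tandem domains bind polyubiquitin avidly, washing removes much loosely bound material, and glutathione elution leaves many bead-adsorbed proteins behind. Some actin, myosin, fibrinogen and endogenous glutathione transferases will probably appear, so a GST-only pull-down would help in judging individual candidates.

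Further back, ubiquitin chains could be lost during lysis, since ordinary protease inhibitors block deubiquitinases poorly. The incubation is short and cold, though, and the binding entities shield the chains they occupy. Some trimming is plausible, but wholesale loss is unlikely if they are added promptly.

Activation also moves some signalling proteins into the detergent-insoluble cytoskeleton, part of which pellets at 10,000 × g. This could lower recovery of particular proteins, especially if the platelets aggregate, but should leave ample soluble conjugates. Sampling the input after clarification keeps that loss out of the comparison.

The stimulated eluate should therefore contain a small, compositionally distinct fraction of the lysate protein, enriched in ubiquitin, polyubiquitinated proteins and their binding partners, alongside the added GST-tagged reagent. Immunoblots should show an enriched high-molecular-weight ubiquitin smear, while most abundant platelet proteins should be relatively depleted. GPVI pathway components such as Syk are plausible enriched candidates, and some scarce proteins may be detected only in the eluate. Because lysis is non-denaturing, recovery nominates a protein as part of a ubiquitin-containing complex without showing that it is itself ubiquitinated. Attributing its recovery to activation requires comparison with the vehicle eluate.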